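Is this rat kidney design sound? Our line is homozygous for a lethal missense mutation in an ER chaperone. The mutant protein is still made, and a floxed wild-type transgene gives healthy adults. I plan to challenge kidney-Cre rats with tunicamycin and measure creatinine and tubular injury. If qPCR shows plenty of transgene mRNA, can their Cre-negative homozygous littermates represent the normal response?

Most people would accept healthy rats and strong qPCR signals, but mRNA cannot establish protein abundance, nor resting health function under stress. Similarly rescued eIF2α mutant mice die after a tunicamycin dose that most heterozygous carriers survive. In your rats that is an untested risk.

Analyze rescued homozygotes separately, as possible partial loss-of-function mutants. To qualify them as controls, challenge a few beside heterozygous carriers for the full duration, with humane endpoints, comparing weight, clinical signs, creatinine and then histology. Until they match, use Cre-negative heterozygous carriers, adding wild-type rats if haploinsufficiency is possible.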